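A hasty reader of a flow cytometry plot would call every CD3-positive cell a T cell. Yet human natural killer cells acquire CD3 by touching activated T cells in culture. Discarding everything with that marker throws away real natural killer cells and understates their number.

A PET scan invites a similar mistake. When injected cells tagged with radioactive metal die, the metal circulates and accumulates in bone, suggesting that more cells have settled there than really have. In both cases the instrument detects the label correctly, but the label has changed hands.

Consider a worked case.

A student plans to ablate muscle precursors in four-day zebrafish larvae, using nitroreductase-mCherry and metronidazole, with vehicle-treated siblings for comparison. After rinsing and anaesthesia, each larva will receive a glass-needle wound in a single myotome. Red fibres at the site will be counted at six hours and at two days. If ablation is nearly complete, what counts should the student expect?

It is natural to predict almost none at either time. However, killing a cell need not destroy its tag, which may turn up in something else. The dying precursors resemble the dying injected cells, while wounded fibres, like the natural killer cells, may display a neighbour's marker. Here the recipients would be added to the count, making good ablation look poor.

The timing has to be learned from the fish. Existing fibres can redden within hours of wounding in ablated larvae and then fade, probably because they take up liberated mCherry. They need have no precursor fusion in their past. Expect possible red fibres at six hours, in uncertain numbers, but far fewer newly and lastingly labelled fibres than in controls at two days.

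The student should add a pre-wound stack and daily stacks through day three, with constant settings and unwounded myotomes for comparison. Pre-existing and transient label should be reported and excluded, leaving only persistent label gained from about one to two days as candidate repair.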